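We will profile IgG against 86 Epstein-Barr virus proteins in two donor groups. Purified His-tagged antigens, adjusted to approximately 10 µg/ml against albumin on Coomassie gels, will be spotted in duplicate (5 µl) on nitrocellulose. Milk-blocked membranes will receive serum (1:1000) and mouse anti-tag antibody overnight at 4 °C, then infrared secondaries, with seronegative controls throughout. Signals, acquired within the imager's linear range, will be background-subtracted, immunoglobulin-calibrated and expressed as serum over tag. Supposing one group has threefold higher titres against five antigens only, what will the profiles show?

The serum channel reports human IgG retained on a spot, while the tag channel reports accessible tagged protein. Each spot receives about 50 ng, or roughly 1 pmol of a 50 kDa antigen.

One concern is that the two channels may scale differently with loading, so that errors in Coomassie estimates or pipetting do not fully cancel. Together with differing tag accessibility, this can distort comparisons between antigens. However, both donor groups meet the same preparation of each antigen, so that factor largely cancels between groups. Pipetting errors of roughly 10 to 20% would add scatter, far short of creating or erasing a threefold difference.

Binding could also saturate even while the imager remains linear. Serum at 1:1000 contains roughly 10 µg/ml total IgG, of which perhaps 1 to 100 ng/ml recognises a given antigen. That is roughly 0.007 to 0.7 pmol per millilitre, and only part will reach and bind the spot overnight. Most spots should therefore retain spare epitopes, with signal following titre and little obstruction of the tag. Exceptionally strong responses could be compressed, which a further serum dilution would reveal.

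Finally, antibodies against expression-host contaminants or milk could produce signal without any viral specificity. Seronegative sera and background subtraction address these, and a false group difference would require such reactivity to be both substantial and unevenly distributed between the groups. Nothing here suggests that, so without a true titre difference the profiles should overlap.

The profiles should show higher serum-over-tag values for those five antigens in the higher-titre group, approaching threefold where signals are clear of background and below saturation, with the other 81 similar between groups. Heights will vary from antigen to antigen and are only semiquantitative in that direction, but the five selective increases should be evident.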